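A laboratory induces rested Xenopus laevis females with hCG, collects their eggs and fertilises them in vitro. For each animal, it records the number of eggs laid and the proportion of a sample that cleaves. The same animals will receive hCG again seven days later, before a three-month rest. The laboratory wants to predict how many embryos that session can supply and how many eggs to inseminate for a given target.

Embryo yield is egg number, N, multiplied by cleavage proportion, p. Since the ovary holds oocytes at every stage, one ovulation does not noticeably limit the next, and N carries over. Fertilisability is likelier to fall, so replace p with 0.65p. The expected supply becomes 0.65Np, and a target of E embryos requires E / (0.65p) eggs, about one and a half times the unadjusted number. Forecasting fewer eggs of normal quality would discount the wrong term. The evidence for lower cleavage is weaker than that for unchanged N, so check 0.65 against your own second-to-first cleavage ratio over several cycles.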